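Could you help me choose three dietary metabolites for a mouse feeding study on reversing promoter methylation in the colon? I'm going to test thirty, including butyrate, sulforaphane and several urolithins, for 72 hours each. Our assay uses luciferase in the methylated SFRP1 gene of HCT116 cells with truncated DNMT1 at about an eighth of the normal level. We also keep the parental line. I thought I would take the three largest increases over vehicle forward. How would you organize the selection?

Choose the three by how much methylation they remove. In your cells, blocking class I HDACs, EZH2 or EED can lift the reporter around tenfold or more while the promoter stays methylated. Butyrate is an HDAC inhibitor, so ranking by brightness could commit your mice to a metabolite that never demethylated anything.

1. Find out how your clone responds. Treat it and the parental line for 72 hours with vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine, each separately. Read luciferase, and compare SFRP1 expression between the lines by qPCR. A rise with tazemetostat or mocetinostat tells you to expect hits that do not demethylate. A rise with decitabine alone makes them less likely at SFRP1.

2. Run the thirty metabolites, and save cells from matching wells for DNA. Keep modest, reproducible hits as well as bright ones, since a low dose of a real DNMT1 inhibitor may give only a fewfold increase.

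3. Whatever step 1 shows, bisulfite-sequence the SFRP1 promoter for every lead, with vehicle and decitabine samples from the same run. This is the measurement on which the feeding study rests. Subtract the percentage of methylated CpGs in treated cells from that in vehicle cells, and look for a loss that holds across replicates.

4. Set aside metabolites that raise expression with no such loss. If they interest you, use qPCR and ChIP for H3K27ac and H3K27me3 to see whether the native gene and its histone marks respond. Include parental cells, whose methylated genes react only marginally to moderately to histone-directed drugs.

5. Rank the remaining metabolites by methylation lost at concentrations that a diet could deliver to the colon. Take up to three into the feeding study, and if none qualifies, test more candidates before ordering animals.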